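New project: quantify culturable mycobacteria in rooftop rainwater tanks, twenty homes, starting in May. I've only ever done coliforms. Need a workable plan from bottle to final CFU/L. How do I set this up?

Your coliform filtration skills will transfer, but overgrowth is the main obstacle, so practise on three tanks by March.

1. Collect one litre per tank in sterile bottles, flushing consistently. Chill and process within 24 hours.
2. Treat half with 0.005% cetylpyridinium chloride for 30 minutes.
3. Filter 1, 10 and 100 mL of each half through 0.45 µm membranes and rinse.
4. Place treated membranes on Middlebrook 7H11 with OADC, cycloheximide and antibiotics such as PANTA, and untreated ones on NTM Elite agar. In raw water, other bacteria can survive decontamination and dominate plates lacking antibacterials. Keep whichever method yields more confirmed mycobacteria in the pilot.
5. Incubate bagged at 30 °C, reading weekly for six weeks, with blanks and a positive control.
6. For every tank, count each colony type and confirm several of each by acid-fast staining, using containment level 2.
7. Divide confirmed colonies by litres filtered, so 25 from 10 mL is 2,500 CFU/L.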